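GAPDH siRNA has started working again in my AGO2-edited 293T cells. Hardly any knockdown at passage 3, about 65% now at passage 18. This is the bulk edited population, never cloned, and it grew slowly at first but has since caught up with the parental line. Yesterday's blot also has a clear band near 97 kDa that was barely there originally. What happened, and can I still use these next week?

Cells with functional AGO2 have almost certainly taken over. Your pool started with some unedited cells or in-frame alleles, and these outgrew the slower knockouts. That explains the recovered growth, restored knockdown and 97 kDa band, which is the size of AGO2. Don't use this culture as a knockout next week.

Here is what I'd do instead:

1. Thaw the earliest vial today, if you have one. Freeze spares and use it within two or three passages, because it will drift again. Run an AGO2 blot and GAPDH knockdown alongside the experiment, with parental controls.

2. Sequence the cut site in early, late and parental cells, and analyze the traces with ICE or TIDE. A rise in wild-type or in-frame alleles would confirm the takeover within days.

3. If you have no early stock, re-edit parental cells with Cas9 RNP and two or three guides in one early coding exon. The pool can be usable in seven to ten days if it passes the same checks. Otherwise, postpone.

4. For lasting use, sort single cells from an early or fresh pool and allow four to six weeks. Keep two or three clones with no AGO2 protein and only disrupted alleles, remembering that 293T cells can carry more than two copies.

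When picking clones, keep the small, slow colonies, as they are more likely to be your knockouts.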